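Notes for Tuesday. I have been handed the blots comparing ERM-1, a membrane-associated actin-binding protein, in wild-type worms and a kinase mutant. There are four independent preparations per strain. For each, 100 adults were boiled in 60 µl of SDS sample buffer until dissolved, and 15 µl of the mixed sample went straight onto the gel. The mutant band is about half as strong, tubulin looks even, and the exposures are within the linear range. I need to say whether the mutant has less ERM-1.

A hasty call of "less protein" would be wrong if the missing half were sitting in a discarded pellet. That can happen when worms are homogenized without detergent and then cleared, because even a gentle spin brings down membranes and their bound proteins, sometimes to different extents in different genotypes. Tubulin would not warn me. With samples like that, I would need to blot uncleared lysate and a pellet resuspended to the volume of its supernatant.

These worms, though, were dissolved in SDS and loaded whole. Nothing was spun out, so each lane already contains the total, wherever ERM-1 was in the animal. There is no pellet to account for, and I can quantify the blots as usual.

I will subtract background, divide each ERM-1 signal by its tubulin signal, and calculate the mutant-to-wild-type ratio for each preparation. Then I will report the mean with a confidence interval across the four preparations. If the drop is consistent, the mutant has less ERM-1, and checking its transcript is a reasonable next step.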